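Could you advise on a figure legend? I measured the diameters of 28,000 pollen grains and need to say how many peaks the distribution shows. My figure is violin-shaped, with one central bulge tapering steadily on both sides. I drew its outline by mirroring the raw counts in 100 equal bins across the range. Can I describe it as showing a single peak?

Most people would read the peak straight off the figure, and here that is right. A lone bulge is suspect when a density routine, such as default `vioplot`, may have smoothed away the valley between neighbouring peaks, which can happen even in huge samples. Your outline consists of raw counts in narrow, well-filled bins, so it is a fine histogram with no such smoothing. Go ahead with "Pollen diameters showed a single peak", and give the sample size and bin width in the legend.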